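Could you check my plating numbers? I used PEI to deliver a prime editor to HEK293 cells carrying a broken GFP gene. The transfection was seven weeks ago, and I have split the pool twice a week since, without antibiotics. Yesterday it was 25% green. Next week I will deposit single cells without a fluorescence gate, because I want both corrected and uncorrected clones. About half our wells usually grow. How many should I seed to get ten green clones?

Use the measured 25% directly. The expected number of green clones is wells seeded × outgrowth rate × green fraction, so 80 wells would give 80 × 0.5 × 0.25 = 10 on average. That leaves no room for bad luck, so seed two 96-well plates. You can then expect about 96 colonies, of which about 24 should be green.

I would have discounted your percentage if you had measured it around three days after adding PEI. At that stage, the edited share of an unselected pool tends to shrink, probably because the cells that took up the most reagent and DNA die or divide late. Your reading comes seven weeks after transfection, so any such loss is already included in it. Discounting it again would only waste plates.

Deposit live singlets from a healthy, subconfluent flask, and mark the wells that develop just one colony. Score fluorescence once the colonies are established, then expand the green and dark clones you need and confirm their genotypes by sequencing.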